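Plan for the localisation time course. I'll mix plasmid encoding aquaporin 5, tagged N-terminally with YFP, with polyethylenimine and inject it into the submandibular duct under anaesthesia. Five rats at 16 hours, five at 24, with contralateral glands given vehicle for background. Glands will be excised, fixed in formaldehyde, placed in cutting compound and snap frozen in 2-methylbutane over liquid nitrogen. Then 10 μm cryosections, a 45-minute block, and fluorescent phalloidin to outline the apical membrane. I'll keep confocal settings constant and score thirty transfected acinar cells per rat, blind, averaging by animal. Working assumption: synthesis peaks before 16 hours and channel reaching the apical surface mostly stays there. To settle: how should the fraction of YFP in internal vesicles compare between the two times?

New aquaporin 5 passes through the endoplasmic reticulum and Golgi, then travels in vesicles to the apical membrane. If synthesis peaks before 16 hours, input to that route is already falling at the first time point. Over the next eight hours, delivery continues to drain the internal pool, while channel that has reached the surface mostly remains there.

Could fixation or freezing create vesicles that were absent in life? Formaldehyde can cause some membrane blebbing, and ice can distort fine structure. To change the comparison, though, processing would have to move a substantial share of apical YFP into the cytoplasm, and do so much more at one time than the other. Both sets of glands are handled identically, and the proteins are cross-linked before freezing and sectioning. A modest shared artefact might raise both internal fractions and slightly narrow the gap, but it would not reverse their order.

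The comparison is therefore background-subtracted vesicular YFP divided by total cellular YFP, with phalloidin defining the apical boundary and five animal means per time point. Using a fraction limits the influence of differences in brightness between transfected cells. The size of the shift depends on trafficking rates and residual synthesis, but the working assumption sets its direction.

The fraction of YFP in internal vesicles should be higher at 16 hours and lower at 24 hours, when a larger share will be at the apical membrane.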